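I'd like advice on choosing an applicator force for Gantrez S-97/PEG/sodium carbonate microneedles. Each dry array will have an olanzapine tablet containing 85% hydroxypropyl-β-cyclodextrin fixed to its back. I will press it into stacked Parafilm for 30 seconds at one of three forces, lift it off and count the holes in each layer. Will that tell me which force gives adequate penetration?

It will. This gel does lose tips beneath such tablets after 24 hours in hydrated pig skin, but your arrays spend half a minute in dry film. Nothing swells and the tablet cannot dissolve, so the ordinary dry test answers your question. Use several fresh arrays at each force, keeping the approach speed constant. Count holes layer by layer under magnification, convert the layers pierced into depth, and measure needle height before and after. Choose the lowest force that consistently reaches your target depth without crushing the needles.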